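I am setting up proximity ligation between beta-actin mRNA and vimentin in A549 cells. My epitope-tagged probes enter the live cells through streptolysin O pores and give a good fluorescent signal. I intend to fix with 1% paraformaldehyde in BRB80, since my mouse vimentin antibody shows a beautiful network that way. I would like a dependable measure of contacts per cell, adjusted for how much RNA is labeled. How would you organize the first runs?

Spend them on choosing the fixative, with methanol as the favorite. Your probes bind while the cells are alive, so vimentin's needs come first. Paraformaldehyde can cost you ligation signal even in BRB80, and a beautiful network will not reveal the loss. The cause is untested, and the evidence comes from a single antibody and cell line, so check yours directly.

1. Rest the loaded cells in growth medium for 15 minutes.
2. Give half the coverslips 10 minutes of methanol and 2 minutes of acetone, both at −20 °C, then three PBS washes. Prepare the rest your way.
3. Titrate the antibodies, starting at two to twenty times your immunofluorescence dilution.
4. In both groups, include untagged probes, aiming for at most about 0.2% of probe volume overlapping ligation signal. Also disrupt vimentin with 6 mM acrylamide for 4 hours, which should remove nearly all puncta.
5. Take whole-cell stacks of about 30 cells per group, divide puncta by probe volume, and repeat on another day.

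Select the fixation with the strongest specific ligation signal and intact filaments. Methanol should leave probe volume about the same, which your stacks will let you verify.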